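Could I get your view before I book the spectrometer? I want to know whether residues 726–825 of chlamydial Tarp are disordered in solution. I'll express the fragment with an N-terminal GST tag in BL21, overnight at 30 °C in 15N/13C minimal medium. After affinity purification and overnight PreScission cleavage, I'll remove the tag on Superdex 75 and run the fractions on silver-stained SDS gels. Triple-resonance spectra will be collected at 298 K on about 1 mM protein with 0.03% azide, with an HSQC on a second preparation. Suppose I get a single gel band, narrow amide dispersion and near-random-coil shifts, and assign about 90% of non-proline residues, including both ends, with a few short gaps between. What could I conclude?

I start from what the shifts report, which is each residue's averaged local environment. A folded fragment would give dispersed amides and sustained runs of carbon shifts away from random-coil values, neither of which appears here.

Could I be looking at a shortened protein, with the unassigned residues simply absent? A single gel band is only modest reassurance, because disordered proteins migrate oddly. But assignments at both ends and through most of the middle show that the whole sequence is represented. Truncation would remove an end, and substantial internal cleavage should give smaller bands and extra terminal peaks. Overlap, prolines and amide exchange explain short gaps much more readily.

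I also wonder whether a folded or aggregated portion could be invisible through broadening. A folded domain would need a long unassigned stretch, and roughly ten scattered residues cannot supply one. An invisible aggregate could coexist, but strong signals appropriate for 1 mM protein would make it a minor population. Residual GST would not give sequential assignments matching Tarp.

I would book the spectrometer. With those results, I would conclude that isolated Tarp 726–825 is predominantly disordered in this buffer at 298 K. That still allows transient local helicity, or folding on binding a partner or within full-length Tarp.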